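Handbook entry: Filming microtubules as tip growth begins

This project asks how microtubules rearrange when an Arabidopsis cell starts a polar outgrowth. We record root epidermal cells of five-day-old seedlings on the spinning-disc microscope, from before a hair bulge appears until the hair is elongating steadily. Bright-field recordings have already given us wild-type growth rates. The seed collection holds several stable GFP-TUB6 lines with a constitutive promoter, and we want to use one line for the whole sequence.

Use the GFP-TUB6 stocks. Marker choice would need rethinking if the recording began in an Arabidopsis pollen grain, where tagged tubulins stay largely diffuse and a LAT52-driven MAP4 microtubule-binding domain is the better label. Root hairs share tip growth with pollen tubes, but they arise from somatic cells, in which tagged tubulin labels microtubules well. Changing to a binding domain would cost months and introduce a risk of bundling.

1. Grow the marker lines beside wild type on vertical plates. Roots on the agar surface can be lifted with little damage, and shared plates make growth comparable.
2. Choose a moderately bright homozygous line with clear cortical filaments in the root epidermis. Excess fusion protein raises the background. Experience with markers varies between labs, so inspect your own seedlings before committing to a stock.
3. Compare root direction, hair shape and hair growth rate with wild type. Tubulin fusions can disturb growth, so discard lines with twisted roots or abnormal hairs.
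4. Mount a seedling in growth medium in a chamber with spacers, and let it recover. Pressure and handling can stop hairs growing and rearrange their microtubules.
5. Find a hair-forming cell just on the root-tip side of the youngest bulge. It should initiate soon, which lets you capture the starting array.
6. Collect shallow stacks at the lowest useful laser power, with a bright-field image at each time point. The second channel shows whether growth continues normally under illumination.
7. Treat a spare seedling with oryzalin and another with solvent alone. Loss of filaments only in the drug confirms that the signal reports microtubules.
8. Align the recordings to bulge emergence and measure filament orientation in several seedlings. Summarise by seedling, because cells from the same root are not independent replicates.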